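Antibody clone K28/43 dots resin sections of surgical brain tissue with synapses, yet leaves autopsy sections nearly bare. Sibling clones show that its target, PSD-95, survives, so its own epitope is possibly changed or covered. In general, a probe reports on its binding site, which can fail while the molecule persists.

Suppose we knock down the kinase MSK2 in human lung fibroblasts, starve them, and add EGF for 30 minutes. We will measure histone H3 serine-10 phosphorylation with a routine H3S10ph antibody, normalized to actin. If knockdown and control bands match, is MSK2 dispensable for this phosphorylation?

Here too, one site speaks for a whole population, so differences among molecules with that site obscured would go unseen.

| Brain | Fibroblasts |
|---|---|
| K28/43 | Many H3S10ph antibodies |
| Possible postmortem change | Lysine 9 dimethylation |
| "Synapses are lost" | "MSK2 does nothing" |
| Sibling clone | H3K9me2S10ph antibody |

EGF's detectable increase can occur solely on dimethylated tails, so knockdown could abolish a response you never saw. Evidence from other labs is mixed, so verify this in your cells. Confirm that an H3K9me2S10ph antibody binds the dual peptide but not unmodified or singly modified ones. Run it alongside conventional H3S10ph, with and without EGF. The dual mark should rise in controls, and MSK2 knockdown should prevent that rise.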